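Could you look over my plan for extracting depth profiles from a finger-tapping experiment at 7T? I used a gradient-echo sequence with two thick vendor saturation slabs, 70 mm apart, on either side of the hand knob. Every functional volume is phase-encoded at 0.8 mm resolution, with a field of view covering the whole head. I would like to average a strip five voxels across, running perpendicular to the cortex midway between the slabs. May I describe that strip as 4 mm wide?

Yes, go ahead. Soft slab edges matter when saturation alone defines a line and phase encoding is off. All the surviving signal then collapses into one profile, which can represent far more tissue than the gap suggests. Your functional volumes are phase-encoded across the whole head, so neighbouring tissue lands in its own voxels, and your strip lies far from either slab. There is no gap to calibrate. Correct for motion, select the five voxels, average at each depth, and report a nominal width of 5 × 0.8 = 4 mm.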